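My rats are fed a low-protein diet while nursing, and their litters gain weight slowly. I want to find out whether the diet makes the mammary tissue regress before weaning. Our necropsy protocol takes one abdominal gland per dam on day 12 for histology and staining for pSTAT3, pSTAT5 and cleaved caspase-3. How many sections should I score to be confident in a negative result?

Extra sections cannot reveal regression in a gland you never collected. In mice, thoracic #3 can involute while the same mother's #4 has normal markers. That evidence is narrow and may not extend to rats, so check directly.

Inspect all six pairs, note which teats are suckled, and take a defined thoracic gland alongside your abdominal one, plus anything shrunken. Score each separately for alveolar loss, increased pSTAT3 and cleaved caspase-3, and decreased pSTAT5. Compare diets within position, counting dams as replicates. A negative abdominal result applies only to that gland.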